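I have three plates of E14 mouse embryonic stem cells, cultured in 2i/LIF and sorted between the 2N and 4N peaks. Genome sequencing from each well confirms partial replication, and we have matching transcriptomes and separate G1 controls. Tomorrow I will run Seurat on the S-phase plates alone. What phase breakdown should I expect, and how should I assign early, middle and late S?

A quick run will probably report G1 as your largest class, possibly over half the cells, although they are replicating. Even predicting a quarter G1 would be too low, because both scores can be negative in most cells, and that alone triggers the label. Expect the few S calls below roughly 40% replication and the few G2/M calls above roughly 70%. These proportions rest on limited evidence, so check them against your DNA and keep the G1-labeled cells.

For staging, normalize DNA counts in 40–80 kb bins to your controls and apply a two-state hidden Markov model. After dropping X, abnormal chromosomes and blacklisted regions, calculate the percentage of bins replicated. Keep cells at 10–90% and divide that range into your three stages.

Then derive your own markers, because other systems' lists travel badly. Fit generalized additive models of log expression against the percentage, keeping genes with a false discovery rate under 0.05 and at least 1 TPM in 20% or more of cells. Verify that their diffusion map tracks replication and that Plk1 increases along it in independent E14 data.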